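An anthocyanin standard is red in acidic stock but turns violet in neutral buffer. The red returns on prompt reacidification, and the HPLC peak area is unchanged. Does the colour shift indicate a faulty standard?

No, that is how a healthy anthocyanin behaves. The red flavylium form dominates in strong acid, and near neutrality it loses protons to give violet quinonoidal forms. The return of the red and the unchanged peak area show that you lost no measurable material during that exposure.

Time at neutral pH does matter, though. The pigment gradually converts to colourless or pale forms, which can take minutes to hours to revert in acid, and it also degrades irreversibly, especially when warm. Keep the stock acidified, for example in methanol with 0.1% HCl, in dark aliquots at -20 °C, and dilute it into buffer just before use.

For quantification, prepare standards and samples in the same acidic solvent and let them equilibrate, since the usual extinction coefficients apply to the red form. If you plan a long neutral incubation, acidify an aliquot at the start and end and compare them by HPLC to see how much survives. Otherwise, carry on using the standard.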